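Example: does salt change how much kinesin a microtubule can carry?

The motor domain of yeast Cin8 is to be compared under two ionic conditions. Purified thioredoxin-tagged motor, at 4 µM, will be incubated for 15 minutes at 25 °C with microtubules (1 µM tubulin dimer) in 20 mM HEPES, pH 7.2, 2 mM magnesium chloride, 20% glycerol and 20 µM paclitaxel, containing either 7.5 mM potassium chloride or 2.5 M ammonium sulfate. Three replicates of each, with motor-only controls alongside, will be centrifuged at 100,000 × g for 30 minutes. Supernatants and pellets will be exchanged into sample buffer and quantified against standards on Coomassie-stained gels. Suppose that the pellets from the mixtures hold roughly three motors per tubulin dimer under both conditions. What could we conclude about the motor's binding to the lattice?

Let's start with what reaches the pellet, which is anything bound to microtubules plus anything insoluble. Three motors per dimer means that about 3 µM of our 4 µM motor has sedimented, assuming the tubulin all pellets.

Could clumping supply that much? In 7.5 mM potassium chloride, we have little reason to expect it. Glycerol generally stabilises proteins, and extensive disulfide formation in 15 minutes at pH 7.2 is unlikely, although a nonreducing gel would check that.

But 2.5 M ammonium sulfate is roughly 60% saturated, a concentration we use to precipitate proteins. It should weaken electrostatic lattice binding while salting out much of the motor. Precipitating three quarters of it would give our ratio without any binding, and that is entirely plausible. We should expect a heavy motor-only pellet, and subtracting it would not rescue the measurement, because tubulin can also coprecipitate motor.

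So we cannot conclude that binding is insensitive to salt. The high-salt pellet is most likely precipitate. If its motor-only control stays soluble, the low-salt result supports association beyond one motor per dimer, though it cannot distinguish lattice contacts from motors binding each other. We should repeat with roughly 50 to 300 mM potassium chloride, confirming solubility at each concentration.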